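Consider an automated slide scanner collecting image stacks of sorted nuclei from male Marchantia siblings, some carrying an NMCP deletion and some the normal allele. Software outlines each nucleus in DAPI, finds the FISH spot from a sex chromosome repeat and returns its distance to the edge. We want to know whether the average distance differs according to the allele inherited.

Each distance arises only when a fixed nucleus yields a detectable spot. Thus N intact nuclei give N × p measurements, where p is the detected fraction. Formaldehyde can drive p to zero in mutants while sparing normal siblings, even for abundant repeats. Raising N cannot repair that, and partial detection may hide the most altered loci. We therefore need p high and similar in both groups. Start at 0.1% formaldehyde, a thinly supported working value, and also measure p at 0.3% and 1%. Compare distances at one shared concentration that meets this requirement and preserves nuclear shape and the normal pattern.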